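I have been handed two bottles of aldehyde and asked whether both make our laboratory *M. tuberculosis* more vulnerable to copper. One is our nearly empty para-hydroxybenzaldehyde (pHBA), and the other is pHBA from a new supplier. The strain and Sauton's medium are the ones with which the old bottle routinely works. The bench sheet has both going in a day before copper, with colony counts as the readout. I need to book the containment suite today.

Can I put both on one timetable? That would worry me with different aldehydes, because the order of addition can reverse the outcome. pHBA sensitizes when given 24 hours early and appears to protect when given with copper. Methylglyoxal sensitizes when given with copper, and pretreatment tends to leave extra survivors. The protective effects are poorly quantified, but a shared schedule could plainly hide one of those compounds.

Both of my bottles contain pHBA, though, and the strain and medium are unchanged. I already know the right timing for this compound in this system. The bench sheet is fine, and I have no need for a simultaneous arm.

1. On day −1, I will dilute washed, declumped cells to an OD580 of 0.08 in Sauton's and dispense about 200 µL per well.
2. I will prepare both stocks identically and add each to its own wells at 1.2 mM.
3. I will set up untreated and copper-only wells with matching solvent, plus aldehyde-only wells for each bottle. All will spend equally long in the medium.
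4. On day 0, I will add a CuSO4 series around 30 µM, since last month's partially lethal dose may have shifted.
5. After 10 days at 37°C, I will plate from undiluted through about 10⁻⁶.
6. For each bottle and copper dose, I will compute I = log10(combination / aldehyde only) − log10(copper only / untreated). Anything below detection goes down as a bound.
7. I will repeat the comparison with independent cultures.

I can accept the new bottle if it is harmless alone and repeatedly gives a negative I similar to the old one, at doses where copper leaves countable survivors. If only the new bottle fails, I will check its purity and my stock preparation. I am booking the suite for the protocol as written.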